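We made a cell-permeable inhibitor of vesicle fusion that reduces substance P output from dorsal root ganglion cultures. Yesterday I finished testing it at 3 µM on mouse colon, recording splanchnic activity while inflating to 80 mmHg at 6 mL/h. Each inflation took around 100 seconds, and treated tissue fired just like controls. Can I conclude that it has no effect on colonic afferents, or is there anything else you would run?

You cannot conclude that yet, because such short inflations leave no measurable substance P contribution to inhibit. Slow, stronger distension exposes one, amounting to about a third of the response.

Using 1 mL/h, obtain two stable responses to 40 mmHg. Apply inhibitor or vehicle and maintain it through one inflation to 120 mmHg, aiming for 10 minutes. Subtract resting firing, divide by the second reference's peak increase, and compare curve areas. The protocol is only lightly validated, so include a 10 µM aprepitant group and trust a negative result only if that group's firing falls.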